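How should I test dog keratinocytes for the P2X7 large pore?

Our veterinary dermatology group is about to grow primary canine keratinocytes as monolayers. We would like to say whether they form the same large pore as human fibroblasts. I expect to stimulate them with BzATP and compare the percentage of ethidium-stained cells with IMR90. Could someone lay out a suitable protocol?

The most useful addition is a second, larger dye, TO-PRO-3, because the canonical pore should admit both. In human HCLE corneal epithelial monolayers given 100 µM BzATP for 20 minutes, ethidium reaches roughly as large a share of cells as in fibroblasts. It gets in later, however, and attached cells show no detectable TO-PRO-3. That doesn't predict what dog keratinocytes will do, but it does mean that matching percentages can't settle your question.

1. Seed keratinocytes and IMR90, allotting separate wells to ethidium and TO-PRO-3.
2. Give every cell and dye combination a vehicle well, an agonist well, and an agonist well containing a selective P2X7 antagonist. Choose an antagonist active in both species.
3. Stimulate with 100 µM BzATP and image without interruption for 20 minutes at 37°C and 5% CO2.
4. Record the time to first uptake and the percentage of positive cells. Restrict scoring to attached cells, since shedding ones can be bright with TO-PRO-3 while the sheet beneath is dark.
5. Examine IMR90 first. Unless both dyes enter and the antagonist reduces their entry, sort out the assay before interpreting anything else.
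6. Examine the keratinocytes. Antagonist-sensitive entry of both dyes supports a canonical pore. Uptake that the antagonist leaves unchanged should not be credited to P2X7.
7. If only ethidium enters, try more agonist or a longer exposure, retaining all controls to catch nonspecific staining. This might uncover slow TO-PRO-3 entry. Neither result would explain the mismatch, and a blank would still be compatible with a small number of pores.

Repeat the comparison if you later stratify the cultures or otherwise change how they grow. Should ethidium remain the only dye you see, make no ruling on the pore. Report ethidium uptake with no detectable TO-PRO-3 entry, giving the onset times, dose, duration and culture format.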